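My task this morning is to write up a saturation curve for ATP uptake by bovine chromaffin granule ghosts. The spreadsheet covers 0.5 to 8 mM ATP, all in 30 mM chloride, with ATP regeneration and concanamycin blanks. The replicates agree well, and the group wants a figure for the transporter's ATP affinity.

A quick fit would mistake relief from chloride inhibition for substrate dependence. Raising ATP moves the chloride optimum upward toward our 30 mM, so my lowest ATP points are probably the most suppressed. Lost membrane potential does not account for such inhibition. I will label this Km as valid only at 30 mM chloride, then titrate chloride from 0 to 100 mM at each ATP level and report the blank-subtracted peaks. Those buffers will be balanced with acetate and free of sulfate, phosphate and phosphoenolpyruvate, which would add their own inhibition.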